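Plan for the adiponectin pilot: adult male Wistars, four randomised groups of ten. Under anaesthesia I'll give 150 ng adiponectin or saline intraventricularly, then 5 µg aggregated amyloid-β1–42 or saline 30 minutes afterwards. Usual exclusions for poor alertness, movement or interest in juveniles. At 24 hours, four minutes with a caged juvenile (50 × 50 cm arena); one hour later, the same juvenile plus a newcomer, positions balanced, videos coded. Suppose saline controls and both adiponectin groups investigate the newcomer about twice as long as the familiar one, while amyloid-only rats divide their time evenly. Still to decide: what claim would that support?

Let's walk through what each rat encounters. Anaesthetic, surgery and injected saline can leave it sluggish, but all groups share them, and our controls still discriminate. The arena, cages and handling can add scents or side preferences, but these are shared too, and positions are balanced. The controls also show that four minutes of exposure supports recognition an hour later.

That leaves the two active substances. Could either change movement? Amyloid might cause malaise, and adiponectin can affect energy balance. However, we are comparing two targets within a small arena. A slower rat should investigate both less while still favouring the newcomer. Erasing a two-to-one preference would take enough impairment to prevent proper sampling, which our exclusions should detect. Adiponectin alone also leaves the preference unchanged, so movement is an unlikely explanation.

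Amyloid could also blunt the ability to distinguish individual odours. A rat might then remain sociable yet divide its time evenly. That would still be a failure of social recognition, although this task cannot locate it in perception, encoding or recall.

We could therefore claim that adiponectin pretreatment prevented the acute amyloid-induced impairment of short-term, odour-guided social recognition at 24 hours, with no evident enhancement when given alone. We would support that by comparing newcomer preference directly between the two amyloid groups, reporting total investigation and exclusions alongside it. Claiming protection of memory storage specifically, or reversal of an established deficit, would take further experiments.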